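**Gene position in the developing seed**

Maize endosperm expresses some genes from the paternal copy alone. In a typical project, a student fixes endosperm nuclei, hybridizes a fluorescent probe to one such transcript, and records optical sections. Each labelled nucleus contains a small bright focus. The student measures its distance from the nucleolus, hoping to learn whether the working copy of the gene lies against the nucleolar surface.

A focus forms wherever enough target RNA gathers. This may happen at the transcribing gene or elsewhere in the nucleus, and both can produce a single, compact, reproducible signal. The student has therefore measured only an RNA-to-nucleolus distance.

Locating the gene requires sequential RNA–DNA FISH. Detect the RNA in undenatured, structurally preserved nuclei using a biotinylated probe and tyramide, alongside an RNase control. Permeabilize again, denature, and add a locus probe of another colour. Endosperm is triploid, so score nuclei in which all three copies are visible.

Find the centre-to-centre distance from each focus to its nearest locus, d = √(Δx² + Δy² + Δz²). Report the distribution and the proportion within a cutoff suited to your resolution, such as 1 µm, ideally checked against a transcript that stays at its gene.

Where foci consistently adjoin loci, measure from the tagged DNA to the nucleolus. Where many do not, choose another tag. The evidence for displaced foci comes from one animal transcript in one tissue, so each plant transcript needs its own check.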